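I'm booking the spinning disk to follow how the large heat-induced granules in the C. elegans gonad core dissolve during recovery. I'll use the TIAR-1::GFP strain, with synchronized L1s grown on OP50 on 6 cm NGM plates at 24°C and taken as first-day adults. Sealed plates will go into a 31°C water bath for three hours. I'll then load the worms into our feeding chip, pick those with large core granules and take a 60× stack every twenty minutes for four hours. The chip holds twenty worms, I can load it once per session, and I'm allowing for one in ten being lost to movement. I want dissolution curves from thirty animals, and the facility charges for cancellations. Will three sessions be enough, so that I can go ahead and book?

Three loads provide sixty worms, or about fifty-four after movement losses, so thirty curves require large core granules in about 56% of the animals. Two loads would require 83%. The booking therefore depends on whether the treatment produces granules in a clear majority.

That treatment includes the animals' whole temperature history as well as the final three hours. Every load will be reared at 24°C, so any effect of warm growth would strike all three sessions alike, and repetition would not average it away. This makes the rearing condition worth examining, although it does not show that anything will go wrong.

The actual outcome is an empirical fact about this assay that could not be predicted from the temperatures alone. Worms raised at 24°C seldom form large core granules at 31°C, with fewer than one in ten doing so, even though their oocytes still form granules. Raised at 20°C, roughly 85% or more form the large core granules. This applies to the gonad core under this particular heat shock and should not be assumed for other stresses.

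Three sessions as written would therefore yield only about five curves at best. Raise the worms at 20°C from hatching instead, and heat them as first-day adults for the same three hours. Three loads should then yield about forty-six curves. Check one heated plate beforehand on an ordinary fluorescence microscope, after a realistic loading delay, to confirm that the reporter is visible and that at least three quarters of the cores contain large granules. Then book the three sessions.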